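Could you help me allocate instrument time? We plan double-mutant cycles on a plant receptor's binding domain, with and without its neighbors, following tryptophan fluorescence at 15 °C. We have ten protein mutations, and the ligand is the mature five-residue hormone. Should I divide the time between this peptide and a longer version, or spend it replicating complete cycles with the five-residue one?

A ligand that small makes me ask whether anything has been left off. Couplings depend on the whole bound assembly, and those seen with a labeled fragment can disappear once native sequence is restored, undermining claims about neighboring domains.

Your five residues, however, are the entire natural ligand, and your readout adds no dye. An extended version would be a different molecule from the hormone you want to understand, so a changed map with it wouldn't overturn your result.

Take the second option. Use identical mutations in both constructs, replicate whole cycles, and propagate errors when you subtract the maps. Interpret differences that clearly exceed those errors as the neighbors' effect on the hormone complex.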